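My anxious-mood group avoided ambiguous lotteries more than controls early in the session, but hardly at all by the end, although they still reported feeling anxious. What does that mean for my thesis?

It most likely means that anxiety's influence on choice faded while the feeling lasted, which is a perfectly workable thesis finding. This can happen over repeated choices without feedback, even when mood is topped up, though the cause is uncertain. With practice, the lotteries lose their novelty and people may settle on a rule, and if they saw outcomes, the lotteries also became less ambiguous. Alternatively, bodily arousal may have faded while the ratings stayed high, perhaps because participants repeated their earlier answers or reported what they thought you expected.

First, test the change directly with a mixed-effects logistic model containing group, trial number and their interaction, with participant intercepts and trial slopes. Code the first trial as zero so that the group coefficient estimates the initial effect. A significant early effect and a nonsignificant late one don't themselves establish a decline. Check too that early and late lotteries were comparable.

Then plot each group separately. Anxious participants moving towards controls fits familiarity or fading arousal, especially the former if shifts follow feedback. Controls becoming more avoidant suggests general drift or a ceiling. Very fast, inconsistent late choices in both groups point to fatigue.

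If the interaction holds, write that the effect on choice diminished despite sustained self-reported anxiety, so the session average understates the initial effect. Keep your planned analysis primary and label the time course exploratory unless you predicted it.

Should you have room for another study, withhold outcomes and randomise whether a single induction comes before or after extensive practice, ideally recording skin conductance. Put the critical lotteries straight after it and preregister those as the primary test. An induction that fails only in practised participants would favour familiarity, while one that still works would favour fading.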